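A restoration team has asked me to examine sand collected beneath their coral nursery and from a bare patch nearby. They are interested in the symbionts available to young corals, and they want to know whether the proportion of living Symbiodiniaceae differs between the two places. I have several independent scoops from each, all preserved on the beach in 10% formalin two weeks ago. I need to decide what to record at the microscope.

An undamaged outline will help me identify a symbiont, but it cannot tell me whether that cell was already lying dead in the sand. Calling all such cells alive would probably inflate both estimates. The preservation need not stop me from using a dye, since Symbiodiniaceae fixed alive in 10% formalin reportedly resist brief trypan blue staining and previously dead ones do not.

I will homogenize each scoop for about five seconds with the fumes contained, then collect the filtrate through 120 µm and 20 µm mesh. After five minutes in 0.16% trypan blue, it gets eight hemocytometer counts. Among round cells of 6–12 µm with a clear pyrenoid or accumulation body, brown/(brown + blue) estimates the fraction alive at fixation. Each scoop supplies one value.

With so little published support, I need to see this work myself. Healthy symbionts, heat-killed symbionts and known mixtures will undergo the same fixation, storage and handling. If they fail to separate, I will report intactness alone. I will not extend the scoring to other algae in the sand or claim that brown cells can grow.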